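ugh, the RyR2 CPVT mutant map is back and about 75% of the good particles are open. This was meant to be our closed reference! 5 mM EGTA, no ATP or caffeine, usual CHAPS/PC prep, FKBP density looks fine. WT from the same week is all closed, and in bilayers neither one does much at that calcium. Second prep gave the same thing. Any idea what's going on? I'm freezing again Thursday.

My best bet is that the mutation destabilises the closed state and CHAPS, even with PC, acts as a mild activator that tips it over. A bilayer holds both channels shut, but in detergent only WT has enough margin to stay that way. Two matching preps and a closed WT make a handling slip unlikely, and good FKBP density argues against its loss. Not every mutant does this, so compare both in bilayers with mild stimulation, starting at 2 mM ATP and 40 nM free calcium and raising calcium if both stay quiet. The mutant should open much more.

For Thursday, I'd split the prep into your current condition, one with about 2 to 5 mM free Mg2+, and one with Mg2+ plus around 20 µM calmodulin. Keep the EGTA and incubate for 30 minutes. Magnesium is the easiest way to favour closure, while calmodulin may add closed particles but is less certain because its effect can depend on the mutation. Freeze WT with matching additives and grids, and collect short datasets before committing to one condition. Size the full collection from the closed fraction.

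The more direct test of my explanation is replacing CHAPS. Tween-20 may favour closure, though you'd need a pilot for RyR2. If you have scaffold protein ready, try nanodiscs with your bilayer lipid mix, removing CHAPS overnight. They can give RyRs severe preferred orientation, however, and the fluorinated detergents that correct it also affect gating. Liposomes are the fallback, and keep PC present through every step this week.

Before then, compare the gate around I4867 or I4868, depending on species, with known open and closed structures, using classification focused on the pore. CPVT mutants can be primed, with the cytoplasmic shell tilted towards open while the gate stays shut, and whole-particle classification mostly follows the shell. Refine the other 25% pooled from both preps as well, since you may already have enough closed particles for a C4 map.

Oxidation or phosphorylation could also push a sensitive mutant open, though I'd rank them lower. Use fresh 2 mM DTT or TCEP now, and save phosphatase treatment for later. Contaminating calcium is very unlikely with 5 mM EGTA at the usual pH.

Meanwhile, use WT as your closed reference, but compare closed with closed to separate mutation effects from gating movements. Keep the open map. It may be showing the mutant's instability, but that 75% isn't its open probability in a membrane.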